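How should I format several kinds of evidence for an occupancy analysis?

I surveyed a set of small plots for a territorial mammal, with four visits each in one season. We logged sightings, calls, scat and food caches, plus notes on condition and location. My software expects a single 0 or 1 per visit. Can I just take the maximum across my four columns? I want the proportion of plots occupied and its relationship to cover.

**Best answer:** Taking the maximum treats every entry as true. Stale scat gets called fresh, and neighbors get heard as residents. If three signs each err on 3% of visits to an empty plot, about 9% of those visits come out positive, from 1−∏(1−f_s). That pushes occupancy up and can blur your cover effect.

Keep the columns and, crucially, use your notes to label each detection ambiguous or unambiguous. The same sign can be either. Identifiable scat still bound by mucus can prove current presence, while scat that only looks fresh cannot. Calls belong with the ambiguous records, even though you heard a live animal.

In JAGS or NIMBLE, write z ~ Bernoulli(ψ), regress logit(ψ) on cover, and give each sign and grade y_s ~ Bernoulli(z·p_s + (1−z)·f_s). Estimate separate true (p) and false (f) detection probabilities, fixing f = 0 for unambiguous records. Those anchor the estimation.

You need conditionally independent signs and trustworthy confirmations. Check fit by sign and retry with tougher labels. With few confirmed plots, simplify and test your priors.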